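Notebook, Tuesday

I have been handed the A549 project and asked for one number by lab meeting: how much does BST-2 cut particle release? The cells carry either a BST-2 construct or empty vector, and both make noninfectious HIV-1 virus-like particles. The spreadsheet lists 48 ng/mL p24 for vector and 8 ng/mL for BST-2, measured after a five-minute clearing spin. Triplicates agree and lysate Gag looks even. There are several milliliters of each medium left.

I am tempted to say sixfold, but what is in that 8 ng/mL? The kit detects p24 whether or not it came from a particle. BST-2 holds particles on the cell and need not hold free antigen, so most of that reading could be soluble. Good triplicates and even lysates would look the same either way. The particle effect could be twentyfold or more. Other groups do not all find such a gap, so I have to check it in these cells.

First, I will set aside some of each medium as input and spin equal volumes at 23,000 g for three hours. If soluble carryover is a problem, I can ultracentrifuge through 20% sucrose.

Next, I will assay inputs, pellets and leftover supernatants, converting everything to nanograms. Pellet plus supernatant must match what I loaded. Losing part of the tiny BST-2 pellet would give me an impressive but false answer.

Then I need f, pellet p24 divided by input p24, for each condition. My pellet ratio is 6 × f(vector) / f(BST-2), adjusted for any difference in cellular Gag. These fractions are what matter most. If the BST-2 fraction were a quarter of the vector fraction, the answer would be 24-fold. If they match, sixfold is fine.

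Finally, I will blot twofold dilutions of the vector pellet beside the BST-2 pellet and see which capsid band matches. I must look at uncleaved Gag too, since the kit may detect it poorly. Even then, equating antigen with particle number assumes similar Gag per particle.

If the spin is not done by the meeting, my slide will say that supernatant p24 fell sixfold and that the particle effect is probably at least as large, possibly several times larger. I will not turn that into a percentage of particles retained.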